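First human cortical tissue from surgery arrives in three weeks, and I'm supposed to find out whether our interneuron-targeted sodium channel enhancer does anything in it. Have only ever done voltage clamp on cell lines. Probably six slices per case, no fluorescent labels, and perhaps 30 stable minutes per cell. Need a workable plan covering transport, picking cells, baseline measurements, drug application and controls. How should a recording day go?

I'd ask one question in whole-cell current clamp: does the compound increase firing in fast-spiking interneurons? Spend the three weeks practising on rodent slices with an experienced slice physiologist, and confirm consent, ethics and biosafety arrangements now.

On the day, collect tissue straight into ice-cold, carbogenated NMDG or sucrose cutting solution, aiming for under 20 minutes in transit. Cut 300 to 350 µm slices perpendicular to the pia. With NMDG, recover for about 12 minutes at 32 to 34 °C, then rest them for an hour in room-temperature holding solution. Record at 32 to 34 °C and 2 to 3 mL/min, using 3 to 5 MΩ pipettes with potassium gluconate internal and 0.2% biocytin.

In layers 2/3, target small, round somata without an apical dendrite. Fast-spiking cells show half-widths below about 0.5 ms, deep afterhyperpolarizations and little adaptation. Check immediately and move on if the cell is wrong, since the slice stays usable until it sees drug.

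Allow five minutes for settling, five for baseline, ten for wash-in and five for retesting, leaving washout as a bonus. Hold near -70 mV, balance the bridge, sample at 50 kHz and run 500 ms steps from -100 pA through to firing failure. Make the area under the firing curve your primary measure, with rheobase, threshold (from 10 ms pulses) and input resistance secondary. Include the strong steps, because an enhancer may mainly help sustain fast firing. Reject cells whose access changes by over 20%.

Step counts can stay flat even when a small threshold shift turns more synaptic inputs into spikes. So, without synaptic blockers, also set a nearby stimulating electrode to evoke four to six spikes from ten shocks at 1 Hz, then repeat in drug at the same intensity. This may not carry over from mouse hippocampus to your compound in human cortex, so pilot it in your practice slices.

Use one concentration, near your cell-line EC80, with matched DMSO at 0.1% or less throughout. Treat one cell per slice, aiming for three interneurons with drug, two with vehicle and one pyramidal cell with drug for selectivity. Pyramidal cells aren't a negative control, since they may respond to the synaptic test despite flat step counts and intact inhibition. Interleave the conditions, and fix the slices for morphology.

Two or three good recordings would be a successful first day, so plan on at least three to five donors. Log each patient's pathology and medication, especially sodium channel blockers, which could blunt your effect.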